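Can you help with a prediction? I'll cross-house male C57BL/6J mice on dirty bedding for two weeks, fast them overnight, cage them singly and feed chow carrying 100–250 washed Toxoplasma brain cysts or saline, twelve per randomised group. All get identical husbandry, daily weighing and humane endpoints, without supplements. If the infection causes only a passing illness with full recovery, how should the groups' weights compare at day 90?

Let's sketch the two weight curves. Both groups dip with the overnight fast and rebound on feeding. The infected mice then lose weight during the acute illness, roughly in the second week, while the controls keep growing. If that illness passes completely, we have about two months or more for them to catch up, and mice normally regain lost weight within weeks of eating properly again.

Could the procedure or housing leave a lasting deficit that we mistake for wasting? Dirty bedding, fasting and single caging can all affect weight, but we apply them to both randomised groups, so they move both curves. The only unmatched item besides the parasite is a trace of brain material with the washed cysts, and one tiny oral dose is very unlikely to alter weight three months later. Housing might worsen the acute illness, but a permanent deficit from that would mean recovery was incomplete, contrary to our premise.

We should also consider who is left to weigh. C57BL/6J mice are susceptible to oral Toxoplasma, and at this dose some may reach humane endpoints. If lighter mice are preferentially removed, the infected mean shifts upward. Losing the lightest quarter, with a spread of roughly 2 g, would move it by a little under 1 g. That is small, and comparing each survivor with its own starting weight helps us account for it.

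So, given a passing illness and full recovery, we expect the groups to weigh about the same at day 90, with both above their starting weights and any gap within roughly a gram or two. If the infected mice instead remain clearly lighter, say by 10–20%, we would read that as a lasting consequence of infection and reject full recovery, since the shared husbandry would not explain it.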